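When a glucocorticoid fails to make adult rat insulin-producing cells divide, a hasty reader calls it inactive. Yet if dosing began after a week in serum-free culture, the cells may simply have lost their responsiveness, for reasons still unknown.

Similarly, when mature brain organoid slices won't attach to glass, the coating gets blamed. A few days of floating can be responsible, possibly because the cut face heals. Both failures originate before the test begins.

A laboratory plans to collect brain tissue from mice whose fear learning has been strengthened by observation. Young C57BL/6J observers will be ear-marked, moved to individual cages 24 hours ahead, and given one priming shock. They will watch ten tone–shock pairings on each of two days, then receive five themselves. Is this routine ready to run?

The routine changes how its subjects are kept shortly before they must respond, and a change of that sort can stay with them. Individual caging is the counterpart of the ageing culture or floating slice, and learning is the capacity at risk. The tissue could come from weaker learners than intended, hiding molecular changes that accompany the boost.

Revise the housing first. Though often meant to sharpen social interest, isolation beginning a day before observation weakens later fear acquisition in this strain. The evidence is slim and offers no mechanism. Transfer established groups of about four intact into clean cages, and reunite them overnight between sessions. Apart from procedures, leave each observer alone only for the 15 minutes or so before conditioning.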